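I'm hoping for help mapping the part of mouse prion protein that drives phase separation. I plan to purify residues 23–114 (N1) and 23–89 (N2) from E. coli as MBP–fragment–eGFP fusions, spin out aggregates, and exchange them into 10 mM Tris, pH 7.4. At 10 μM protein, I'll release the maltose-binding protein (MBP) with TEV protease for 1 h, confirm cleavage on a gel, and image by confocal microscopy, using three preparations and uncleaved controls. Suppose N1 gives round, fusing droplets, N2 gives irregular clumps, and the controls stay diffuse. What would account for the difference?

The two constructs share the N-terminal basic cluster and the octarepeats, which are rich in glycine and aromatic residues. N1 additionally carries residues 90–114, including four closely spaced lysines and the start of the hydrophobic region. The uncleaved controls show that assembly follows MBP release, and the gel will reveal any unequal cleavage.

The main concern is eGFP, which at about 27 kDa is roughly three to four times the mass of either fragment. Its weak dimerisation is unlikely to drive assembly at 10 μM, and an identical tag cannot by itself explain two different outcomes. Its influence need not cancel exactly, however. It carries a charge of roughly −7, against roughly +10 for N1 and +6 for N2, and 10 mM Tris provides little screening. The N2 fusion is therefore nearer neutrality, which could favour clumping, and the released acidic MBP could also interact differently with the two fragments. These effects could shift the phase boundaries, but they would still act through the added residues. They limit extrapolation to untagged protein without undoing the comparison.

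A second concern is that the N2 clumps might be carried over from purification. The clearing spin and diffuse uncleaved controls make this unlikely, since pre-existing clumps would appear without TEV too.

The difference is best explained by residues 90–114. In these fusions, residues 23–89 suffice for self-association, while the added segment makes the assemblies liquid. The lysine cluster is the likeliest contributor, because it can keep the chains hydrated while forming short-lived electrostatic and cation–π contacts, whereas N2 settles into more persistent contacts. That mechanism remains an inference, as the extension also changes length and hydrophobicity. Replacing the four lysines in N1 would be the next mapping step, and a sparsely dye-labelled, GFP-free pair would extend the conclusion to the free fragments.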